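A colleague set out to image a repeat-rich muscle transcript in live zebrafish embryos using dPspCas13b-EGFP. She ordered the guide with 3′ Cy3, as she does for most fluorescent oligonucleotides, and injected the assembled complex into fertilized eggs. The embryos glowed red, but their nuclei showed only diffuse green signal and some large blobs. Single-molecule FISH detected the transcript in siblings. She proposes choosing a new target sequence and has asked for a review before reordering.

The 3′ end of a PspCas13b guide is its direct repeat, so her dye sits on the part the protein must recognize. Cy3 there can abolish labeling, and a new spacer would inherit the same problem. The red glow establishes only delivery, and the blobs are probably nucleolar aggregates.

She should keep the sequence and reorder it as 5′-Cy3-spacer-repeat-3′-OH, HPLC purified, with an explicit instruction to leave the repeat unmodified. At the spacer end, Cy3 by itself tends to give better contrast than a plain guide. Three terminal spacer nucleotides with 2′-O-methyl phosphorothioate chemistry are optional.

She can then preassemble about 5.6 µM protein with 8.4 µM guide and inject about 1 nL at the one-cell stage. Unmodified and non-targeting guides belong in the same session. She should count small nuclear puncta in green and verify them by FISH.

Support for this diagnosis is limited, and the mechanism is unproven, so her leftover guide is worth injecting too. If only that version fails, dye placement is the likely culprit.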